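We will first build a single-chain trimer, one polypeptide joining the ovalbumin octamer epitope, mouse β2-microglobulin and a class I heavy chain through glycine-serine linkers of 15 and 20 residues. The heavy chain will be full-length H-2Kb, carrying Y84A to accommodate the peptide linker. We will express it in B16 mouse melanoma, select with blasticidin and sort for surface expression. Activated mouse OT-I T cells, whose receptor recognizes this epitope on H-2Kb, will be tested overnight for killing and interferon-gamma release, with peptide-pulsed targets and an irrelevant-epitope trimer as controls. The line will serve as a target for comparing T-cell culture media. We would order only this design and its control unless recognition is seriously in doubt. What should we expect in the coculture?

Recognition depends first on whether the tethered peptide looks normal to OT-I. The linker leaves from the peptide's C-terminal end, where Y84A opens the groove, while the receptor mainly reads exposed residues nearer the middle. At about 0.35 nm per residue, your linkers can extend roughly 5 and 7 nm, enough for their connections, and these are the standard lengths for this format. Full-length H-2Kb also retains its native binding site for mouse CD8, so there is no species mismatch to weaken the response.

Opening the groove costs some contacts at the peptide terminus, which raises the possibility of displacement. However, this epitope binds H-2Kb with nanomolar affinity, and confining one peptide within a 5 nm radius gives a local concentration of a few millimolar. Rebinding should comfortably outcompete stray peptides in the medium, so an additional disulfide trap is unnecessary here.

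B16 has low basal class I expression and weak antigen processing, but your construct brings its own peptide and β2-microglobulin, largely bypassing those limits. Cells that sort clearly positive generally carry at least a thousand or so surface molecules, whereas activated CD8 cells can kill on recognizing a handful and release cytokine with tens to hundreds. Even if only a tenth of the trimers were properly loaded, you should have enough.

Interferon-gamma will raise PD-L1 on B16 overnight, which could soften the response. That induction takes hours, though, while activated T cells begin delivering lethal hits within minutes of contact, so it is unlikely to prevent killing with such a strong antigen. Your peptide-pulsed targets will show that the T cells are competent, and the irrelevant trimer will reveal any background activity.

You should expect clear killing that rises with the effector-to-target ratio and strong interferon-gamma release, broadly comparable to or above that with pulsed B16, with little response to the control trimer. I am very confident that OT-I will recognize this design, so order it and its control and go ahead as planned.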